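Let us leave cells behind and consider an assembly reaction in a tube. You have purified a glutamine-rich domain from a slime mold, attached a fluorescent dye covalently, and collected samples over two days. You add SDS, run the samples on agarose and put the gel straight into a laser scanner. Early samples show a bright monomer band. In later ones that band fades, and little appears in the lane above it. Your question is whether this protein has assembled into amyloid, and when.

Before answering, run every time point twice, once unheated and once boiled, and accept a polymer smear in either lane. We tend to think that boiling destroys amyloid. Yet an unfamiliar one may partly survive, and may even need boiling to enter the gel. Heat probably breaks huge assemblies into smaller polymers. That explanation is unproven and the precedent is slim, so let your own paired lanes decide.

Start by resuspending each sample. Avoid a hard spin, which would remove the material you want. Bring it to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol, having checked that your label tolerates heat and reduction. Divide it, and give the portions about 7 minutes, one on the bench and one in boiling water. You still need the bench portion, because boiling would erase a heat-sensitive amyloid.

Load them as neighbors on 1.8% agarose with 0.1% SDS. Add a labeled soluble protein and a labeled heat-sensitive amyloid, and scan the whole gel, including the wells. Look at that amyloid control first. Unless it collapsed on boiling, you cannot trust the heating.

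What might your protein show? A smear that boiling removes suggests ordinary amyloid. A smear that boiling spares suggests heat-resistant amyloid. So does a smear that boiling reveals, however empty its neighbor looks. If both lanes contain only monomer, you have detected no amyloid under these conditions, though you could have liquid droplets, which SDS dissolves. If neither contains migrating protein, investigate sample loss and detection before making a call.

The earliest sample with a smear in either lane marks your first detectable resistant polymer. To support calling it amyloid, test for thioflavin T binding and for survival after 10 minutes in 10% 1,6-hexanediol. Remember that gel-like condensates can pass that second test too.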